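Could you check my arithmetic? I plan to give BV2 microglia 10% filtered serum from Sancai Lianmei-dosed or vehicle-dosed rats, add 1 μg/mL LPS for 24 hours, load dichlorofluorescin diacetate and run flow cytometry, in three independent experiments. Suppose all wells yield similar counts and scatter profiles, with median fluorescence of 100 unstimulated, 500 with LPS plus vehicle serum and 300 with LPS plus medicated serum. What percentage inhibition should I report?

I start with the denominator. LPS raises the median from 100 to 500, an induced signal of 400 units, and medicated serum removes 200 of them. Before trusting that ratio, I want to know whether the dye behaves properly in this material.

The flow assay was developed on phagocytes, particularly neutrophils, in simple buffer. It relies on the diacetate reaching the cells intact, intracellular esterases trapping it, and peroxidase or iron chemistry oxidising it. BV2 cells are phagocytes with that machinery, so they suit the method. Rat serum is less suitable because it is rich in esterases that can cleave the probe outside the cells. To explain this result, though, medicated serum would have to cut loading by about 40% relative to vehicle serum. Both arms contain the same amount of rat serum, and the usual wash and serum-free loading remove nearly all of it, so I think that is unlikely.

The method also assumes that nothing else contributes or absorbs much light. Could herbal constituents interfere? In a crude extract they might, but here they have passed through a rat, been diluted tenfold and been largely washed away. Residual fluorescence would tend to hide inhibition, and quenching 40% of the signal would take far more pigment than is plausible. Similar counts and scatter also argue against cell loss or shrinkage explaining the drop.

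So I would report 50% inhibition of the LPS-induced increase in DCF fluorescence, calculated as (500 − 300)/(500 − 100) × 100, provided the unstimulated wells also contain 10% vehicle serum. The alternative figure, 40%, is the reduction in total fluorescence, including baseline. I would calculate the percentage within each experiment and report the mean and spread of the three, describing it as a reduction in general cellular oxidant signal.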